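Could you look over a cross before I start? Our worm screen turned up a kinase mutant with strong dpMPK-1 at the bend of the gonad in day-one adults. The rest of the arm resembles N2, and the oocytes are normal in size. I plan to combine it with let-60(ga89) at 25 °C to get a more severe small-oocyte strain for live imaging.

Your extra signal is confined to the loop, whereas Ras-driven small oocytes are attributed to activation in early pachytene. The cross could give you a milder phenotype: rskn-1 mutants stain like yours, but relieve activated Ras and aggravate weak mpk-1.

Build doubles with both let-60(ga89) and weak mpk-1, then compare oocyte sizes against the singles at 20 and 25 °C. Call your kinase an inhibitor only if its loss worsens the former and rescues the latter. Avoid lip-1 as a high-signaling control without checking its regional staining and oocytes, because labs report conflicting directions.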